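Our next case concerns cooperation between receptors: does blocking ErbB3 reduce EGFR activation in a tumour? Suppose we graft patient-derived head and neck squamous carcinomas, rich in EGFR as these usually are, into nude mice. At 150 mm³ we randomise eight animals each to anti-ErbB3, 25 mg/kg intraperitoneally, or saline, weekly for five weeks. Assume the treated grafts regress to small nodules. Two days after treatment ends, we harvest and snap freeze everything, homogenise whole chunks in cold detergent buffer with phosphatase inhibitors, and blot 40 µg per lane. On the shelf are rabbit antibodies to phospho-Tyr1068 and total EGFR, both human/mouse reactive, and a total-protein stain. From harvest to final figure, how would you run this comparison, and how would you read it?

We would compare the ratio of phospho-Tyr1068 to total EGFR in each tumour, and read a lower ratio in the treated group as reduced EGFR activation after ErbB3 blockade.

We freeze each graft promptly, homogenise it cold, clear and assay the lysate, and load 40 µg with both arms represented on every gel. Since both antibodies are rabbit, we run duplicate blots, correct each with the total-protein stain, and keep exposures within the linear range. The figure shows the blots and all eight ratios per arm, with the group difference and its confidence interval.

The ratio matters because regressed nodules will probably contain proportionally more mouse stroma, so both bands may fade simply through dilution. Dividing one by the other cancels that. Could mouse EGFR distort the ratio itself? It would have to supply a substantial share of the receptor, and stroma carries far less than these carcinoma cells do. Taking a twentyfold difference per unit protein as a rough illustration, stroma would contribute about 5% of the EGFR in a half-stromal nodule, and about 10% at 70% stroma. That would not create a marked fall in the ratio. A nodule would have to be nearly all scar, which its faint total EGFR band would reveal.

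Thus a lower ratio supports ErbB3 helping to sustain EGFR activation, while weaker bands with an unchanged ratio mean that the remaining receptor is as phosphorylated as before.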